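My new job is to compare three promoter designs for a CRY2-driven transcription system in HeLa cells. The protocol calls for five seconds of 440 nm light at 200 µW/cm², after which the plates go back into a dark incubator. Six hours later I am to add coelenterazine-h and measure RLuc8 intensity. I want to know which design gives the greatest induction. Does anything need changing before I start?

Blue light dims the reaction of RLuc8 with coelenterazine-h only briefly, and emission is back within two minutes. My dose is 200 µW/cm² times five seconds, or 1 mJ/cm², which is enough to cause that dip during a live recording. If I were following an ERK BRET sensor through the pulse, it would also push up the yellow/cyan ratio, and I would move the stimulus to 490 nm.

But my reading comes six hours later, far beyond the recovery time, and the substrate will not even be in the wells during illumination. I can use 440 nm, near the absorption peak of CRY2, without affecting the measurement.

What I need is an ordinary induction assay. I will prepare lit and dark wells for each design, read them all at the same interval after adding substrate, and subtract the background from untransfected wells. Dividing lit by dark then gives fold induction. I am keeping the 440 nm pulse and ranking the promoters on that number.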